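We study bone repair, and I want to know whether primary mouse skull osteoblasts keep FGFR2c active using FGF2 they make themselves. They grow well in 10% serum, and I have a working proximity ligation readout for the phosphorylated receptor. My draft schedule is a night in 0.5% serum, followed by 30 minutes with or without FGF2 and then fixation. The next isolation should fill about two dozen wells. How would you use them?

Keep half in 10% serum as your main test, and starve the rest in parallel for 16 hours. Starvation can deplete endogenous FGF2, concealing self-activation even though added FGF2 works. In both halves, count puncta per nucleus after vehicle, FGF2, FGFR inhibitor, and both agents, and stain untreated wells for FGF2. If starvation lowers ligand and basal signal together, stay in full serum and verify the source by neutralization and knockdown. If ligand persists, low serum is fine. Results elsewhere are mixed, with some FGF loops needing no serum, so your osteoblasts need this direct check.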